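In mice that express complex gangliosides only in neurons, anti-GM1 antibody and human complement injure diaphragm motor nerve terminals. Six hours after complement delivery, neurofilament often fragments but stays over the endplate and still stains, though some terminals may lose the stain. Blocking C1q beforehand protects against this damage. Software that measures neurofilament signal over endplates can miss that protection entirely, so an effective treatment looks useless. The likely explanation is that fragments retain enough signal to read as intact, although a real loss hidden by variable staining, thresholds or small groups hasn't been ruled out. Either way, scoring shape by eye detects the difference, so use it in this model.

1. Fix your criteria before comparing treatments, because scoring by eye is subjective. A normal terminal has distinct, continuous branches. An abnormal terminal has fragmented or absent staining.
2. Select endplates using bungarotoxin alone. At least 100 per animal is a workable number, though not shown to be better than others.
3. Classify each terminal blind to treatment. Count fragmented terminals as abnormal, however bright they are.
4. Calculate the percentage of normal terminals for each animal. Use this as the primary outcome, with animals as replicates.
5. Confirm that antibody exposure is similar between groups, and read the scores alongside complement deposition and breathing. If those show injury while neurofilament signal is unchanged, look at shape before calling axons intact.

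To rely on software or work in another system, check first. Stain and image injured and uninjured muscle together without saturation. Classify terminals blind as normal, fragmented or absent, then run your software on the same terminals. If uninjured terminals often look fragmented, fix your preparation or criteria first. If many fragmented terminals read as normal, score shape. If the software clearly separates both fragmented and absent terminals from normal ones, keep it. This shows whether the software misses damage, but not why.

This problem is known from diaphragm sections at six hours, with one software method, in this one strain. Whether it extends to other times, doses or neurofilament antibodies isn't established. In wild-type mice given anti-GQ1b/GD3 antibody, neurofilament often disappears by the same time point, and signal measurement detects protection. Weaker complement attack in the anti-GM1 model is a possible but untested explanation for the difference. Signal also remains the right measure for complement deposition. If injury mostly clears the neurofilament stain, measure signal. If it leaves fragments, score shape.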